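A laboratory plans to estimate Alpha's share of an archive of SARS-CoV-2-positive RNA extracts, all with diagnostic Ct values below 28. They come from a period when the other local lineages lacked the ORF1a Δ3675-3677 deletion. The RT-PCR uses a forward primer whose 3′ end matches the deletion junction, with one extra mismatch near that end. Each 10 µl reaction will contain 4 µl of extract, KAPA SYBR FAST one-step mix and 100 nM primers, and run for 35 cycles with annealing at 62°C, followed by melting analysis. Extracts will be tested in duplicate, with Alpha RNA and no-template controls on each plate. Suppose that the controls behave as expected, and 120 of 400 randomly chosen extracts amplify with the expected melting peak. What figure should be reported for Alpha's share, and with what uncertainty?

Suppose our figure were wrong despite clean controls. One unseen step is mispriming on abundant non-Alpha RNA, which water cannot test and which could give nearly the same melting peak. For that to matter, the primer would have to extend on the wrong template within 35 cycles. A nine-base deletion junction plus a deliberate mismatch should leave its 3′ end badly paired, and 62°C with 100 nM primers is stringent. We would expect little breakthrough, and it would take about 20 false positives to shift the estimate by five points.

We could also miss weak Alpha extracts because the extra mismatch slows priming. However, that penalty applies mainly until the primer is incorporated into the product, and diagnostic Ct values below 28 leave roughly seven cycles or more in hand. Substantial losses seem unlikely in well-stored RNA. Running a strong non-Alpha extract and Alpha diluted to Ct 28 would cheaply check both edges.

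We should report 120 of 400, or 30%, with a 95% confidence interval of about 26% to 35%. That interval covers sampling error and applies to this archive of extracts with Ct below 28, with the deletion identifying Alpha because other local lineages lacked it.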